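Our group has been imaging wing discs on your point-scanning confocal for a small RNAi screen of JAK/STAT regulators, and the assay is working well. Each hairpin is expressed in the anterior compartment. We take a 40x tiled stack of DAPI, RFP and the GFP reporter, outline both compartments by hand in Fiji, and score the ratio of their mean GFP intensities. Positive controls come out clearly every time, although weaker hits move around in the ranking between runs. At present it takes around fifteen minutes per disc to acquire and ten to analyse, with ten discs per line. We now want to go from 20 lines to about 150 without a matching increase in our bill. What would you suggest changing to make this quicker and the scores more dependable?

Acquire much less, since a compartment mean doesn't need 40x detail.

1. Use one 10x or 20x field at 512 × 512, with about five planes and saved stage positions. Aim for two minutes per disc, with fixed, unsaturated settings.
2. Batch the analysis in Fiji, masking the disc with DAPI and splitting compartments with RFP. Use sum projections, subtract background and check the outlines by eye.
3. Include negative and positive controls in every run, match larval ages, and normalise each compartment to the same compartment in that run's negative control. Rank on the anterior and report the posterior separately. Knocking down dome or stat92E increases the ligand Upd and raises posterior signalling, so a ratio can exaggerate hits that act similarly.
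4. Screen five or six discs per line, then retest candidates with ten from fresh crosses. Close ranks will always shuffle, so call hits by reproducible effect size.

First, image a few existing lines both ways, including weak hits, to confirm that the compartment scores agree.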